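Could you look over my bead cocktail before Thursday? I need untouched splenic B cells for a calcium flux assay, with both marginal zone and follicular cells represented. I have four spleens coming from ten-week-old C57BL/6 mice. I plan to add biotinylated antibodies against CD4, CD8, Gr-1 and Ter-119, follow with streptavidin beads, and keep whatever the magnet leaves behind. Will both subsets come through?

Yes, both should come through. Anti-CD4 would be a concern with rat spleen, where most marginal zone B cells carry surface CD4, nearly half at about T-cell levels. There you would expect the beads to take many of them while leaving follicular cells behind. Your spleens are from mice, whose marginal zone and follicular B cells are both CD4-negative, so the antibody is a suitable way to remove helper T cells. Keep the cocktail as written, collect the unbound fraction, and run your usual purity and viability checks before loading the calcium dye.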